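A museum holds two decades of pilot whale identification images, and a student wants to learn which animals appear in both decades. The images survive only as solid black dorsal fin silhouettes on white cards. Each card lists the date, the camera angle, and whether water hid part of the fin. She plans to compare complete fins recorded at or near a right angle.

**What should she do first?** She should select the clear, complete, broadside silhouettes as planned, because turning a fin distorts its apparent shape and notches.

**When would that selection waste evidence?** It would do so if the images showed depressed body scars, such as cookiecutter bites, which can be easier to read obliquely. Readable frames would then be kept at any angle and graded on focus and contrast.

**Does that concern apply to these cards?** No. A solid silhouette preserves no shading or skin detail, so she can proceed with ordinary outline matching.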